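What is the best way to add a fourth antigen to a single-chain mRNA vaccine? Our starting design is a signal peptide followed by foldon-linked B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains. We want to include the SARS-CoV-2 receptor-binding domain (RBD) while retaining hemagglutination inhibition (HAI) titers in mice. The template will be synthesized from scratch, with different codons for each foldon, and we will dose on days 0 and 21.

Best answer: People will warn you about recombination between repeated foldons, but varying their codons already takes care of that concern.

The open decision is where to attach a new piece to an existing protein. The two ends aren't necessarily equivalent, since each attachment constrains a different domain, and the consequences can reach beyond the junction you changed.

Which end is safe has to be learned by experiment. For your chain, RBD at the front lowers mouse HAI against B, and also against H3, whose immediate neighbors haven't changed. You would gain one response at the expense of two. A need for a free N-terminus on B HA might explain it, but that is untested, and the evidence extends to just one Victoria strain.

Keep B HA right behind the signal peptide and add RBD at the C-terminus, giving B–H3–H1–RBD. Expect similar RBD-binding IgG there. Connect it through a foldon flanked by glycine-rich linkers, with about 37 residues after the foldon, but don't take that spacing as freedom to reshuffle. After confirming full-length secretion, immunize beside your three-HA original and compare HAI for every strain. If potency slips, supply RBD as a second mRNA, mixed at equal mass with the HA fusion.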